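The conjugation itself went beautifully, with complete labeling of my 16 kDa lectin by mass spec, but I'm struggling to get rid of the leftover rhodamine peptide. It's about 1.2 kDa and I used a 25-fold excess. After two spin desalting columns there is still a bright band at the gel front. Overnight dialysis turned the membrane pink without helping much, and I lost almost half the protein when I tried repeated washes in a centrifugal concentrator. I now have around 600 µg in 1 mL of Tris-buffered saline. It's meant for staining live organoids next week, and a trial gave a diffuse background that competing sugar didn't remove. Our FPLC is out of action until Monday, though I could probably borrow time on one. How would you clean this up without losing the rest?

I'd capture the lectin on its sugar resin and wash the peptide away. The pink membrane suggests that the peptide is sticky, probably aggregating or clinging to the protein, so further desalting is unlikely to help much.

Try 50 µL first, then bind the rest to about 0.2 mL of resin in a gravity column. Wash with 20 to 30 volumes of TBS containing 0.5 M NaCl and 0.05% Tween 20, plus calcium if needed, until the washes stop fluorescing. Follow with 20 volumes without detergent, and elute with about 0.2 M competing sugar. Remove that with two spin desalting passes so it won't block staining. Use low-binding tubes and skip concentrating, since staining usually takes only 5 to 20 µg/mL.

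If you can't get the resin quickly, test a small aliquot on dye removal resin, checking recovery because it may also take labeled lectin. Otherwise, borrow the FPLC and run two 0.5 mL injections on a 24 mL Superdex 75. Include competing sugar if your lectin binds dextran or agarose, and keep the late fractions.

Before using organoids, scan an unfixed gel with the front still on it. Then repeat the sugar competition alongside a peptide-only control. If background persists with clean protein, lower the dose and check an empty matrix dome, which can hold the conjugate too.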